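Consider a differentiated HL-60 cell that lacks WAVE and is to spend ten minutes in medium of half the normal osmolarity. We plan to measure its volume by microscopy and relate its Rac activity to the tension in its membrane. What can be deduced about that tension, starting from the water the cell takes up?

Halving osmolarity roughly doubles volume, enlarging a sphere's outline area by 2^(2/3), about 1.6-fold. But tether force is F = 2π√[2κ(σ + γ)], with bending stiffness κ, bilayer tension σ and cortex adhesion γ. Volume fixes none of these, and in these cells F shows no detectable lasting rise. Conceivably folds open, sparing σ, or falling γ offsets rising σ.

Since labs' results disagree, measure volume and F in your own cells before and 3–15 minutes after dilution. Infer higher apparent tension only if F rises clearly beyond an isotonic sham.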